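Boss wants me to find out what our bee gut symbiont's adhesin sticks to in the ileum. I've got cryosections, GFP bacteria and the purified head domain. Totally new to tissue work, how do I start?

Start by mapping where the bacteria and head domain bind. The ileum is lined with cuticle, so that and its coating are your main suspects.

Block sections with 1% BSA in PBS for 30 minutes. Add bacteria (about 10⁸/mL) or fluorescently labelled domain (10 to 50 µg/mL) for an hour in a humid box. Wash gently three times, fix in 4% paraformaldehyde and mount with DAPI. Cuticle autofluoresces, so choose a far-red protein label. Include untreated sections, an irrelevant labelled protein and, ideally, an adhesin knockout.

If the patterns match, pretreat neighbouring sections with periodate, protease or chitinase, alongside buffer controls. Lost binding suggests glycan, protein or chitin, respectively, which you can follow up with a glycan array, pull-down or chitin beads. Use charged slides, as cuticle lifts easily.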